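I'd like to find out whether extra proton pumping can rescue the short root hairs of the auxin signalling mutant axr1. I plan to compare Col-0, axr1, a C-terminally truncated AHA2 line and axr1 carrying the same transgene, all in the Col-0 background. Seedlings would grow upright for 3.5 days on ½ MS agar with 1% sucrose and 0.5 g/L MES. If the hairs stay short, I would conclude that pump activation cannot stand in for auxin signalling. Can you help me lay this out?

Your 0.5 g/L MES is only about 2.5 mM, which is weak buffering for roots with truncated AHA2. They export extra protons and acidify the agar, and acidic medium shortens even wild-type hairs. In young Col-0 seedlings, the truncation gives shorter hairs than wild type on your recipe but longer ones on 10 mM MES. Your plates could therefore hide a real rescue.

1. Pour your usual medium and a version with 10 mM MES. Bring both to pH 5.7. The stronger buffer takes more KOH, so add a potassium salt to the weaker one to match.
2. Sow all four genotypes on each medium, with several plates of each.
3. Photograph everything at the same seedling age, and measure only hairs that have finished growing. On weak buffer, truncation hairs start faster but stop sooner, so growing hairs can mislead.
4. Average by seedling or plate and test the genotype-by-buffer interaction. Your rescue comparison is axr1 with and without the transgene, within each medium. The other pair shows whether the reversal appears in your hands.
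5. Grow Col-0 on a series from pH 5.7 to 5.0 to see what acidity does alone. Steadily shorter hairs tell you the series is working.
6. If stronger buffer leaves the genotype differences unchanged, check with a microelectrode that pH holds at the root surface before pursuing another cause.

Is the extra buffer certain to uncover a rescue? No. The reversal hasn't been established in axr1, and those hairs may need something from auxin that pumping cannot supply. Also, the longer hairs on strong buffer are known at 2.5 days, so let your control pair confirm them at the age you choose.

Run both media. If the transgene lengthens axr1 hairs only on 10 mM MES, report a rescue that depends on buffering. If it fails on both while the controls reverse and surface pH holds, conclude that it gives no rescue under these conditions.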